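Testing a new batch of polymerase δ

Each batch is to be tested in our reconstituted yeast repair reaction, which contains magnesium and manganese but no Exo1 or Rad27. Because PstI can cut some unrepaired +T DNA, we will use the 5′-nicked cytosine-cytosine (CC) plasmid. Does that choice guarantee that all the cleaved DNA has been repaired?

No. CC lowers the risk, but it too is weakly cleaved when nicked.

1. Use CC anyway. PstI nicks unrepaired +T, where an adjacent nick on the facing strand, likely introduced by Mlh1-Pms1, makes a small fraction look repaired.

2. Prepare a matching tube with everything except polymerase. Withholding Mlh1-Pms1, Msh2-Msh6, PCNA or RFC would stop the nicking and could conceal leftover background.

3. Prepare another complete tube using Msh2-Msh6(F337A), because polymerase δ can restore the site by strand displacement. This mutant is defective in mispair binding yet keeps displacement suppressed. Never subtract a tube without Msh2-Msh6, where displacement can rise.

4. Digest all samples alike so that they are comparable: 100 ng DNA, linearizing enzyme and 2 units of PstI, for one hour at 37 °C. Record 100 × fragments / (fragments + full-length linear DNA).

5. Repeat any positive polymerase-free control with endonuclease-dead Mlh1-Pms1. Loss of cleavage implicates that nuclease, and continued cleavage suggests a substrate, digest or purity problem.

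Log the raw values, and credit the batch with repair activity only when it clearly outperforms both controls.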